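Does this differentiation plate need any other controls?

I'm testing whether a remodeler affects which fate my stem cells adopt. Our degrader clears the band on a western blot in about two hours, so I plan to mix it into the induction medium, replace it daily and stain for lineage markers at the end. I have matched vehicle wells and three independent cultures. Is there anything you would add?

Add wells that receive degrader a day before induction and stay on it, and make those your main comparison. Check that the protein is gone when you switch media. On your schedule, cells meet the signal with the remodeler still present, and its effects on chromatin may outlast the band. They could differentiate normally even if it controls the choice.

Next, run two series. In one, start progressively later and treat until harvest. In the other, always pretreat but withdraw on successive days, checking protein recovery. These reveal your system's window, which may differ from anyone else's.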